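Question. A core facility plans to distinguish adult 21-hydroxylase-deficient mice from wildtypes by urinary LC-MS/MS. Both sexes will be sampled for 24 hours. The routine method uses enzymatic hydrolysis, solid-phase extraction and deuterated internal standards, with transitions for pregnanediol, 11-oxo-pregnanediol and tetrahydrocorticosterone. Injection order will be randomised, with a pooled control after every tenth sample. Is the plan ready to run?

Model answer. The instrument will record only compounds chosen beforehand, and the choice reflects another species' metabolism. When an animal processes a precursor differently, the products may have different masses. A targeted method gives no sign of their presence, however well its quality controls perform.

Here the two pregnanediols are what human analogy predicts from excess progesterone. Mice hydroxylate steroids heavily, so the panel risks understating the difference between genotypes, although the simpler metabolites have not been shown to fail. The third analyte is an incomplete safeguard. By GC-MS, tetrahydrocorticosterone is lowered in mutant females but undetectable in males of either genotype, and it would be unsafe to assume that LC-MS/MS does better.

The plan therefore needs a discovery run. The urinary marker demonstrated for both sexes is tetrahydroprogesterone with three more hydroxyl groups, provisionally assigned to positions 6, 11 and 16. That evidence comes from GC-MS in one line, so the facility should acquire full scans from known mutants and wildtypes, sex by sex, seeking an enriched compound of neutral nominal mass 366. Transitions should come from its observed fragmentation, since ions calculated for GC derivatives do not apply. It must also be distinguished from tetrahydrocortisol, which has the same formula. If confirmed, it should join the panel, reported as tentative and semiquantitative until an authentic standard is available.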